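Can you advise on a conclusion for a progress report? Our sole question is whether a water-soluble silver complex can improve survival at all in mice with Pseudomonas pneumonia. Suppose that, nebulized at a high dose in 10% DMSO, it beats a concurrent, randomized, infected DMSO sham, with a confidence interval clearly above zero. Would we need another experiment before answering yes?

You would not. Soluble silver carbenes lose benefit at higher doses in 10% DMSO, which matters when you rank compounds, choose a dose or are about to reject an apparent failure. You only need to show that a benefit exists, and your compound would already have beaten the proper control. A larger benefit in water would give the same answer.

Report treated survival minus sham survival with its confidence interval, state the dose and vehicle, and conclude that the compound can improve survival in this model.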